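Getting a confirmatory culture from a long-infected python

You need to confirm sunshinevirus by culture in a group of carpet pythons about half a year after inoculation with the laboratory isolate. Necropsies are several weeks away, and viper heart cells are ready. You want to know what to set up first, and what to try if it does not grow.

Most people would start with brain and, if it failed, grind up more brain. Its lesions are the most consistent of any organ, but this far into infection it does not yield virus by routine culture. Change the specimen.

Use the remaining weeks to take an oral-cloacal swab from each snake every seven days, into 3 mL of sterile phosphate-buffered saline. Run qPCR, take the high-load samples, and put them through a 0.45 µm filter to hold down contamination before culture. Such swabs yield virus, sometimes from snakes whose organs later give nothing. There has been no direct comparison with skipping the selection or the filter.

At necropsy, set up liver and kidney, singly or combined. These often grow virus too.

If nothing grows, check your positive control and repeat the run if that also failed. Even with a working control, the snake may be infected. Report that virus was not isolated, send retained brain for qPCR and viral staining, and culture any high-load swabs you have left.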